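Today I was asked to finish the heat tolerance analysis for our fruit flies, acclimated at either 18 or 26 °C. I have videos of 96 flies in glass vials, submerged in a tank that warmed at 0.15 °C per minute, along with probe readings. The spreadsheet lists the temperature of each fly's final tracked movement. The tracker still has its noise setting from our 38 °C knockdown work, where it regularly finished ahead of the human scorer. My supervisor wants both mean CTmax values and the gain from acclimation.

It is tempting to average the column and note that the tracker reads low. But I only know that about the 38 °C assay, where it presumably lost the last feeble twitches. These recordings involve steadily warming water, which could bring bubbles and other disturbances that the old setting does not cover. Since only the final detection counts, one false signal after coma overrides everything before it. Twelve minutes of delay would mean 0.15 × 12 = 1.8 °C, enough to matter beside an acclimation effect.

My working assumption is therefore that the spreadsheet reads high. The evidence for that is slim and the mechanism is only probable, so I cannot simply subtract a guessed amount.

I will start by sending dead flies through the complete heating programme to see whether noise climbs with temperature. Their largest 15-second activity total will be my threshold. I will bin the live traces the same way, subtract that value and turn negatives into zeros.

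Then I will plot each trace against the probe temperature, looking for a peak followed by collapse. Any endpoint stranded well beyond the collapse sends me back to the video. If many flies share nearly the same value, I will check for a lighting flicker or the end of the file.

The deciding check is to score some flies from each acclimation group myself, without seeing the tracker's answers. Positive automated minus manual differences would confirm overestimation. I will test for a method effect and a method-by-acclimation interaction. A common offset would shift both means but preserve the gain, whereas an interaction would distort the gain too.

I will also compare total distance and last midline crossing, which may show acclimation more clearly. The tracker and I will both use the body centre, and I will report how many flies never cross.

Until this is done, my supervisor gets relative values marked as probably too high.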